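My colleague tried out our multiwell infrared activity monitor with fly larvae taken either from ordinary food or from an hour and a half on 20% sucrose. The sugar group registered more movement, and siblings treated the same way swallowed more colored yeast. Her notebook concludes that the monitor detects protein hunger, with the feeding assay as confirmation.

The feeding assay cannot tell her why activity rose. Sugar this concentrated also makes larvae thirsty, so they drink about double the usual amount, and water alone can bring their crawling back to normal. She should give sucrose-treated larvae 15 minutes on plain water, then record them beside fed larvae and larvae kept on sucrose, rinsing all of them equally briefly. If activity falls to the fed level with no protein supplied, the monitor was probably picking up thirst. Any excess left over may be nutritional.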